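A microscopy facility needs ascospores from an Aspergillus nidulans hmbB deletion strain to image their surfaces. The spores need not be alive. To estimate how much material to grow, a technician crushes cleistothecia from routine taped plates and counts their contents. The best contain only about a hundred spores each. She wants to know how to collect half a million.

1. How do such low counts arise? They reflect aeration as well as genotype. This mutant makes tiny, almost empty cleistothecia on both taped and ordinary unsealed plates, apparently needing oxygen restriction between the two.

2. What should she change? She should use unsealed 9 cm dishes holding 40–45 mL of agar and pick the scarce large bodies at the colony perimeter. Evidence is thin, so she should compare against routine plates.

3. When should she collect? Spores become abundant after four to six weeks. Viability collapses meanwhile, but her imaging permits the later harvest.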